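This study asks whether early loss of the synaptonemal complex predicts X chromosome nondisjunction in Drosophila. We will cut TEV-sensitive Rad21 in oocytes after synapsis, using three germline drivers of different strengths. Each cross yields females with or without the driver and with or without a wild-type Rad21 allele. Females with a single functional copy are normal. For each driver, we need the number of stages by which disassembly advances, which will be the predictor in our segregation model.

The predictor will be measured against siblings of the same Rad21 genotype that lack the driver, because none of their Rad21 is cut. The main experimental females will have cleavable Rad21 as their only source.

Driver-positive females with a wild-type allele will enter the model as a partial-loss group. Unlike null heterozygotes, they build vulnerable subunits into the structure and then lose them, which can produce about half the full phenotype. Using them as the baseline would shrink the estimated advances and distort the relationship with nondisjunction.

We will stage about 30 ovarioles per genotype by equatorial chamber size, record when C(3)G becomes nucleoplasmic apart from chromatin dots, and compare each group with its uninduced siblings by Mann-Whitney test. Before fitting, we will confirm normal initial assembly and agreement among uninduced, protease-only and uninduced null/+ controls. A second cleavage position and deGradFP will test whether the result depends on the removal method.

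Evidence for the intermediate phenotype is narrow, and laboratories report mixed results, so we will estimate its size for each driver.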